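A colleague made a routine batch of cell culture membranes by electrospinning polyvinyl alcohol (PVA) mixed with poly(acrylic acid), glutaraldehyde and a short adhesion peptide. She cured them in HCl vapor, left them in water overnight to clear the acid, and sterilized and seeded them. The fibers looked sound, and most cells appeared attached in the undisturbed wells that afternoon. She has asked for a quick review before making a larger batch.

The telling detail is that water was the first bath after curing. At that stage the fibers are stable but the peptide can still escape, so much of it probably left overnight. Her afternoon inspection would miss this, since most cells rest loosely even on unmodified PVA. Clumping or detachment is likely to follow.

She should start again, as base cannot restore lost peptide. The new membranes should pass from curing, or dry vacuum storage, straight into corrosive 1 M NaOH for 12 hours at room temperature. Neither a higher loading nor a 1 M HCl soak is a substitute. She can then rinse in medium until the pH consistently matches fresh medium, mount, irradiate with UV for 12 hours and equilibrate in medium for 6 hours at 37 °C.

These conditions work but are not a proven optimum. Before scaling up, she should seed them beside NaOH-treated membranes lacking peptide, agitate at 50 rpm for 10 minutes a few hours later, and count what stays and what floats.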